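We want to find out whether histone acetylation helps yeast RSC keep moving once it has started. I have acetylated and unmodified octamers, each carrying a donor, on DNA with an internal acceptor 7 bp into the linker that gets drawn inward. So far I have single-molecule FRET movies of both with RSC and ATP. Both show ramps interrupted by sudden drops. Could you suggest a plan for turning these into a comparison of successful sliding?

First establish whether these ramps represent successful sliding at all. An acceptor dragged into the core can impede remodelling, so counting ramps could mean counting failed attempts. The evidence covers one enzyme and one label position, and experience elsewhere is mixed, so check it directly for RSC.

1. Give priority to a native sliding gel. For each octamer type, prepare your present DNA, dye-free DNA and exit-labelled DNA with the same linkers, and remodel them side by side. Compare where the products run, and divide product intensity by total nucleosome intensity in each lane. A deficit specific to your present DNA points to the label.

2. Measure what binding contributes. An enzyme without ATP can generate about half a ramp's height, and drops can be equally common. Film each substrate alone, then with RSC, RSC plus a non-hydrolysable analogue, and RSC plus ATP. Keep to one octamer labelling class, reject blinking and bleaching, and compare peaks and drop frequencies. Treat only the excess as hydrolysis-driven.

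3. Look at where the drops land. Abrupt returns to the original level, particularly in succession, suggest slipping back more than continued travel.

4. Match the claim to the outcome. If the label impairs sliding, report inward movement with possibly dye-induced abortive attempts, and infer nothing about persistence or direction changes. If controls are unavailable, disclose both uncertainties. If sliding is normal and drops need ATP, true reversal or passage beyond the donor is plausible.

5. Compare productive steps on acetylated and unmodified nucleosomes using an exit-side dye. Retain a long entry linker, since shortening it may leave only binding-sized signals.

6. To probe the cause, try another dye or attachment and ask whether gel shifts and drops change together. Steric hindrance remains unproven. Placing the acceptor farther out will not settle it, because you would expect a delayed peak of similar height with or without obstruction.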